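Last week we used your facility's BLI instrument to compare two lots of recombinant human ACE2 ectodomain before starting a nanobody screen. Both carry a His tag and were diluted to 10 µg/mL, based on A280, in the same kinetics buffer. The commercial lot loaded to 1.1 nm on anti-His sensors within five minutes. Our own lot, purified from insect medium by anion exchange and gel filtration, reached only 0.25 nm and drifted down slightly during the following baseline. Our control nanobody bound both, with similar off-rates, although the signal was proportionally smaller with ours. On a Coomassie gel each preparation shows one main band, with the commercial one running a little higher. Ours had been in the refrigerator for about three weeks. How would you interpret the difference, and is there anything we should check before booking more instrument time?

Most likely, much of your lot has lost its His tag. That fits low loading with normal nanobody off-rates, and your purification never selected for the tag. ACE2 is a carboxypeptidase and can trim its own C-terminal tag during insect culture, so check which end yours is on. Proteases can also clip it during storage. The gel shift could simply reflect smaller insect glycans.

Before booking, blot equal amounts of both lots with anti-His, including a frozen aliquot of yours if available. If that is weak too, the loss preceded storage. Also test a little on nickel resin. If it binds and blots well, suspect poor tag recognition by the sensor and try Ni-NTA sensors. Comparable Coomassie intensities would rule out an inflated A280.

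If the tag is gone, lightly biotinylate your lot, desalt it and use streptavidin sensors, which also hold a steadier baseline. Next time, try an N-terminal tag and freeze aliquots promptly. Unless you need activity or active-site binders, you can instead protect a C-terminal tag with T371W, which blocks the substrate pocket.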